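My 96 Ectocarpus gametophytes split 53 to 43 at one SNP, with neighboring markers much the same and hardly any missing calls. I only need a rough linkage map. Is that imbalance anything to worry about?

No, that's ordinary sampling variation. Haploid gametophytes should segregate 1:1, and 53 to 43 gives a chi-square of 1.04, with P around 0.3, so you'd see a split this uneven about a third of the time. Neighboring markers look similar because they're linked and inherited together.

Keep them all and build the map, using a haploid or doubled haploid setting and a grouping LOD of around 5. If you filter for distortion, use a lenient cutoff such as P below 0.001, roughly 65 to 31 in your family. The markers worth inspecting are those that disagree sharply with close neighbors, since that usually means miscalls.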